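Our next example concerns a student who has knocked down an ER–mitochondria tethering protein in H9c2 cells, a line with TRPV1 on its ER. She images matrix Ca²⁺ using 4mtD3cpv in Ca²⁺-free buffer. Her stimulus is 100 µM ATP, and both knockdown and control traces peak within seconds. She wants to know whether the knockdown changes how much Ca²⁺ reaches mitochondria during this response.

Does she need a different sensor? Recall that 4mtD3cpv can miss a slow leak, such as TRPV1 produces, because matrix Ca²⁺ scarcely leaves its resting level. That calls for the more sensitive mito-R-GECO1. Her stimulus, however, is ATP, which drives a large, rapid release through IP₃ receptors. Her sensor suits such transients, whereas a higher-affinity probe might saturate and conceal a difference. She should proceed as usual, subtracting background, calculating each cell's FRET ratio, and comparing the rise from baseline to peak between groups across independent preparations.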